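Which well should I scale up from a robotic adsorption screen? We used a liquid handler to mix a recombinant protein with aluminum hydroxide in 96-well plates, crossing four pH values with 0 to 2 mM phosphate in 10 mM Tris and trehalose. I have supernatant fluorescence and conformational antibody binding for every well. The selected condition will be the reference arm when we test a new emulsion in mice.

Most people would take the well with the highest binding and intact epitopes. However, all your wells are low in salt, where alum can bind nearly everything yet immunize poorly, flattering your emulsion. Add wells containing 140 mM NaCl after all dilutions, and repeat both readouts. Binding of 70–80% is acceptable. Choose by mouse antibody responses at three antigen doses spanning a hundredfold range, with aluminum fixed. If you can afford just one arm, use Tris with NaCl. The evidence for salt is narrow, so include a low-salt arm to check it for your protein.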